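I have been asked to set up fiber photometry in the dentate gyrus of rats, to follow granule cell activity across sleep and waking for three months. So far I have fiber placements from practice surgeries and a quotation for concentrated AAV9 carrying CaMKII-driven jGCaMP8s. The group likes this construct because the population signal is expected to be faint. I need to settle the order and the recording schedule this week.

My signal will come from indicator that binds calcium inside the cells controlling excitation into the hippocampus. In mice, heavy expression of jGCaMP8s or GCaMP6s there can cause generalized seizures, sometimes fatal with jGCaMP8s. Comparable GCaMP6f expression seldom does. Buying the most sensitive construct could therefore leave me studying sleep in epileptic animals.

I will order GCaMP6f and accept losing some small events. The mouse evidence is thin and may not transfer to rats, so I need a pilot.

I will test several dilutions alongside GFP controls, with fibers implanted, for the whole three months. Each week I will record EEG, EMG and video for 24–48 hours. Borrowing the mouse screen, I will compute 19–23 Hz power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and inspect them.

Checking only at the start and finish would fail, because seizures tend to cluster at weeks 6–8 and then subside. Fibers may bring them forward to weeks 2–4. I will adopt the lowest dose with usable signals and no seizures.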